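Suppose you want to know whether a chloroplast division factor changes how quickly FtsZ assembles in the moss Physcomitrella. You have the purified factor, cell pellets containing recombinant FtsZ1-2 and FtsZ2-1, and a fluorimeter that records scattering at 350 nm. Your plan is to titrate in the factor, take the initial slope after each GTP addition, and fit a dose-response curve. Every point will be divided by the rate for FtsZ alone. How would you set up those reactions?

Most of you would borrow an Arabidopsis buffer or imitate the stroma. But these moss proteins aggregate at neutral pH, and extra KCl precipitates them too. Aggregates scatter light, corrupting your reference rate. Purify at pH 9.5, then assay in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Exclude sodium, which inhibits them. The solubility evidence is thin, so check by microscopy that filaments require GTP, and that your factor stays soluble. Then titrate, remembering that rates inside chloroplasts may differ.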